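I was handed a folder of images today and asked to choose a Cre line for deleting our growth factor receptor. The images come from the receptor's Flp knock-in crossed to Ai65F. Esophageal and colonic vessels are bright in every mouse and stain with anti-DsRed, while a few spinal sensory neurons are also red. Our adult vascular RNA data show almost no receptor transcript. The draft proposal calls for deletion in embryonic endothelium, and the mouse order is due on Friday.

The proposal assumes that these vessels once expressed the receptor, and I cannot assume that yet. Ai65F can light up gut, bladder and tracheal vessels with no Flp present. The antibody only tells me that the protein is real. Missing adult transcript fits leak just as well as it fits an embryonic history, so background is my working explanation.

Before ordering, I need esophagus and colon from mice carrying only the reporter, with matching copy number, staining and exposure. Spare lung slides would settle nothing about the gut. The evidence for this background is thin, which is another reason to look myself.

If control vessels are red, these images give me no reason to buy an endothelial line, and I would want embryonic in situ hybridization before reviving the idea. If they are clean, developmental expression becomes worth testing.

I should not dismiss the neurons either, since a cross can miss most expressing cells in one tissue. I will probe those ganglia for transcript and count what fraction of positive neurons are red. The order should wait.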